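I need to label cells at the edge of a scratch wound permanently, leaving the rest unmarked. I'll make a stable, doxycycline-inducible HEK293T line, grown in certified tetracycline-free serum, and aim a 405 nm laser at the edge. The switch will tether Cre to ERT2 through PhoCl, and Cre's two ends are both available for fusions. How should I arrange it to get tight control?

Stray induction from serum is the familiar concern, and your tetracycline-free supply takes care of it.

Having two attachment points makes it tempting to lock both. But separate locks must all open, and if each opens only occasionally, the added security can cost nearly all the response.

With PhoCl and ERT2 on each side of Cre, your wound edge could turn red and never acquire its label. That failure occurs in this kind of line, possibly because too few molecules are cleaved twice. Nobody has separated that explanation from the effect of deleting Cre's first 16 residues. A lone PhoCl-ERT2, meanwhile, leaks heavily.

So leave the N-terminus bare, keep all of Cre, and put everything at the C-terminus: one PhoCl, ERT2, about seven glycine-serine residues, and another ERT2. The two anchors then share one release site. Get further tightness from low, short-lived expression. Sort for dim induced green fluorescence before introducing the reporter, titrate a 24-hour doxycycline pulse from 2-10 nM, and use the laser soon after washout. Measure background away from the wound after five to six days, because a next-day reading can understate it.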